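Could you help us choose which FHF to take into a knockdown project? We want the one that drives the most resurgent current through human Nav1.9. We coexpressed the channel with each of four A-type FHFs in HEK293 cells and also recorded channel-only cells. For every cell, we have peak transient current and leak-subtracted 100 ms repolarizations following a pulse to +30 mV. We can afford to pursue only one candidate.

The natural first move is to rank whole-step maxima, but that could select the wrong FHF. Nav1.9 develops a sustained current over tens of milliseconds even without FHFs, probably window current. FHF-driven resurgence peaks around 2 ms.

Instead, fix an early interval, after the tails in channel-only cells have largely faded and before the slow rise. Divide each cell's largest inward current there by its transient peak, and rank candidates near −85 mV. Leave the late current unsubtracted, since subtraction penalizes candidates with more slow growth. Tabulate it separately, and choose using the early ratio.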